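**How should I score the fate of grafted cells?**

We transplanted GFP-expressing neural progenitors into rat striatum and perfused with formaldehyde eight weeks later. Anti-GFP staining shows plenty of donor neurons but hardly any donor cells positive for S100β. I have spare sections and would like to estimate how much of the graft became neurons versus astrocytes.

Before scoring, heat spare sections for 15 minutes at 80°C in 0.1 M Tris plus 50 mM glycine, pH 8.0. Cool, rinse, block and stain them alongside unheated neighbors, including ungrafted tissue under both conditions. Fixed astrocytes can stain poorly for GFP despite bright neurons nearby, so donor astrocytes could be passing as host cells.

Count GFP/S100β double-positive cells at identical imaging settings. If heating reveals more while ungrafted tissue remains dark, score fates from heated sections. Support comes from limited work in mouse brain, so drop the step if it adds nothing.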